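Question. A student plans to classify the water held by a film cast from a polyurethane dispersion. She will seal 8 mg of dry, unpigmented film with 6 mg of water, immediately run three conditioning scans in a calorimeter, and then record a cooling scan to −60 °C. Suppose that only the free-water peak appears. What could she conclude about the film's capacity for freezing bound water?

Model answer. She would be inferring an inability from one early observation. Until enough time has passed, a slow system and an unresponsive one give the same blank. After a coronary artery is tied off in mice, for example, DNA synthesis in heart muscle cells can peak late in the second week, for unknown reasons, and first-week labelling can suggest that there is none.

Here the water has only a few scans in which to enter the film. If entry takes days, she will understate bound water and may overlook a whole class of it. She can conclude only that none was detected after brief contact.

Dried acrylic latex films need about a week of immersion before loading. Wetted in the pan, they can lack the freezing bound peak and give roughly 15–50% less total bound water despite cycling, probably through incomplete penetration. For polyurethane this is a suspicion. She should soak weighed pieces in excess water for seven days, follow their mass daily, and compare their scans with the original. If the peak is still missing, she should soak longer before reporting zero.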